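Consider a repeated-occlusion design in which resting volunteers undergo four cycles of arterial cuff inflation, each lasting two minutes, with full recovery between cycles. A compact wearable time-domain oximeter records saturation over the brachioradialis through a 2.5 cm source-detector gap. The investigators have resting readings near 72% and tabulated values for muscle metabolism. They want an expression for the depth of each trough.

The usual approach converts oxygen consumption directly into a slope, which leaves out the instrument. With flow stopped, consumption V per minute and oxygen-binding capacity C, both per tissue volume, give a muscle desaturation rate m = 100V/C.

The light, however, also crosses skin and fat, which desaturate at a slower rate f. In a simplified model with muscle weighting w, the sampled rate is wm + (1 − w)f. The algorithm then contributes its own response factor g, so the displayed rate is:

r = g[wm + (1 − w)f].

This model is illustrative, since the causes of device disagreement remain unproven. Still, physiology alone supplies neither g nor w, and depth sensitivity alone cannot rank two devices. Hence r must be measured with comparable equipment, and:

Trough = baseline − r × duration.

For lean forearms with this geometry, start from about 4 points per minute, giving 72 − 4 × 2 = 64%. A continuous-wave slope could more than double the predicted drop. Check the wearable by fitting each cycle's first minute in a pilot, since later cycles may differ.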